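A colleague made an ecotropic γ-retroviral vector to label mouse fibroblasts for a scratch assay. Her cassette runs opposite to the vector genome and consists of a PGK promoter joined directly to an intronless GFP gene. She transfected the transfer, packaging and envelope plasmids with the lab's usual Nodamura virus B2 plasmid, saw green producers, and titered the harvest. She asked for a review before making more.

Yields from such vectors reflect two opposing transcripts, which pair into double-stranded RNA and depress titer. B2 partly relieves this. It can become a liability when an intron carrying an antisense polyadenylation signal already stops the opposing transcript near its start, leaving nothing to rescue. Her promoter leads straight into GFP, so the transcripts still overlap and B2 has work to do. She should repeat the preparation unchanged. Using wells under 20% positive, she can calculate transducing units per mL as positive fraction × cells seeded ÷ mL of supernatant.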